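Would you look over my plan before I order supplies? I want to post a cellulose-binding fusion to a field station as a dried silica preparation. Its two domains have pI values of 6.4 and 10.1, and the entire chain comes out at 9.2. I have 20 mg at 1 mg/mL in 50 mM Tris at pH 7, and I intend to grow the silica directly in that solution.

Your Tris buffer is the right starting point. Poor recovery is a concern when the entire chain is acidic or close to neutral, which is when glycine becomes the first choice. Yours is basic at 9.2, so the domain at 6.4 gives no reason to switch.

Treat 1 mL with prehydrolysed tetraethyl orthosilicate at 1:50 for an hour. Pellet it, rinse with water and measure the protein lost to both liquids. If losses are small, process the remainder, collect it on 0.7 μm glass fibre and dry it for 24–48 hours.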